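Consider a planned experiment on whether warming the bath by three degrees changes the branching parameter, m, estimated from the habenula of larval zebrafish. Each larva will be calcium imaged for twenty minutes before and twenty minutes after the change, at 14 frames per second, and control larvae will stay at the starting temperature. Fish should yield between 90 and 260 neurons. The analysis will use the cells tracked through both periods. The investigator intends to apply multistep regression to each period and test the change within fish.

The intended analysis is appropriate. In habenular calcium recordings, estimated m falls as neurons are dropped, so a comparison can mislead when one side contains fewer cells than the other. Here, however, each difference is taken between two recordings of the very same neurons. Both the number and the identity of the cells are fixed within a fish. Whatever makes the estimate depend on count, a change in count cannot produce the change being tested, and trimming every larva to 90 cells would throw away useful data.

Proceed in the usual way.

1. Infer spikes for all tracked cells, using the same procedure in both periods. Leave out the interval during which the temperature is moving, because the fit assumes steady conditions.
2. Sum the spikes across cells in each frame to obtain a population activity series, A(t), for each period.
3. For each lag k, calculate the slope of A(t + k) against A(t), which is r(k) = Cov[A(t + k), A(t)]/Var[A(t)]. Use the same range of lags throughout, long enough to cover the decay.
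4. Fit r(k) = b·m^k, leaving both b and m free. Inspect each fit to confirm that an exponential describes the slopes.
5. Subtract each fish's first estimate from its second. The frame interval is the same in both periods, so the values can be compared directly.
6. Compare these differences between warmed and control larvae, treating the fish as the unit of replication. The controls account for changes that come simply from time under the microscope.

Describe the outcome as a change in estimated m for the tracked population. Keep every tracked neuron, and report the paired values, each fish's cell count and the difference between treatments with its confidence interval.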